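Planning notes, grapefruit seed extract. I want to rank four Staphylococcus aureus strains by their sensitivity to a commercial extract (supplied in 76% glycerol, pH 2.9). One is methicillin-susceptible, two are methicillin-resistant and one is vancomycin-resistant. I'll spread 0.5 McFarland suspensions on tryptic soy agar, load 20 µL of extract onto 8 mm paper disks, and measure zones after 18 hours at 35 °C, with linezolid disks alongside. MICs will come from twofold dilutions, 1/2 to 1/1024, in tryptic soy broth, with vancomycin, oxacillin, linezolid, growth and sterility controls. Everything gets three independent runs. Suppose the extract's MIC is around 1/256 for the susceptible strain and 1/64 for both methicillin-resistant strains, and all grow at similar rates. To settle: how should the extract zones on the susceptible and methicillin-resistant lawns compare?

Let's stand where a staphylococcus stands, a few millimetres from the disk. We spend a short while in lag, then begin dividing as the extract diffuses towards us. If our inhibitory concentration arrives within the first few hours, we never form a visible lawn. Since all the strains grow at similar rates, they face the same deadline, and the susceptible one needs only about a quarter as much extract to arrive.

Could we simply be feeling glycerol or acid? At the disk's edge we get a brief osmotic and acidic shock, but the glycerol spreads out and the agar buffers the acid. At the broth endpoints, we meet only about 1.2% and 0.3% glycerol, with little pH change. S. aureus tolerates far more, so the vehicle is very unlikely to set either the MICs or the zone edges.

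Might the active ingredient struggle to reach us? Some commercial extracts contain cationic disinfectants, which bind paper and agar. That would steepen the gradient and bring the zone sizes closer together. However, every lawn meets the same gradient, and the disk starts at 64 to 256 times the MIC, so it would take severe retention to erase the zones, and retention would not reverse their order.

We should therefore expect a larger zone on the susceptible lawn, and smaller, similar zones on the two methicillin-resistant lawns. Zone size follows roughly the logarithm of the MIC, so the fourfold difference should appear as a modest gap, at a rough guess a few millimetres in diameter.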